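Tests with a common blind spot can be unanimously wrong. A yeast growing beside a killer strain may show no clearing, no death stain and no drop in colonies, yet respond by slowly elongating its cells. All three tests ask only about growth or survival.

Similarly, two sequencing clues to a phage genome's end, stacked read edges and a step in coverage, can both land short. Nobody knows why, but both come from one DNA library. In each case, several answers amount to one observation.

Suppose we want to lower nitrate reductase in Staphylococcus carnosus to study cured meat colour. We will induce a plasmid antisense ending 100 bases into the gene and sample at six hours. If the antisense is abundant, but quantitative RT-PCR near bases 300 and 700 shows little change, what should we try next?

These assays also share a restricted view, so one oversight could fool both. Downstream RNA is their common library, and loss at the binding site is the unscored shape change. Antisense can deplete that site, probably through cleavage, while sparing the rest. Redesigning now could waste a successful knockdown.

Move the primers first. Place one inside the targeted stretch, around +10 to +30, and one outside, around +160 to +200. This pair measures the site without amplifying the antisense or plasmid. Since laboratories' experiences differ, check for local loss by running old and new pairs on the same random-primed cDNA. If none falls, measure enzyme activity, because translation may still be blocked.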